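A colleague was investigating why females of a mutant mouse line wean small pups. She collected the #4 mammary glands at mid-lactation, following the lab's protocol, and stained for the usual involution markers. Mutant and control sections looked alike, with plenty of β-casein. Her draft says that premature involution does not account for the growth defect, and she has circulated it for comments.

The draft can claim only that involution was not detected in #4. Thoracic #3 glands can regress in a mother whose #4 markers are normal, and her litter depends on every pair. How commonly this happens is unknown, so she needs to look.

She should inspect all five pairs and collect both #3 and #4 from each dam. At each position separately, she should compare genotypes for alveolar loss, raised pSTAT3 and cleaved caspase-3, and reduced pSTAT5. Normal findings at both would justify turning to other causes.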